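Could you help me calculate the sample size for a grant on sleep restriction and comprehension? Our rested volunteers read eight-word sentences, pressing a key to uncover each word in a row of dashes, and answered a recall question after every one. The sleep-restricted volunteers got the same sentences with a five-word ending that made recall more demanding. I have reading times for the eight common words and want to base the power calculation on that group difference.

That difference cannot size your study, because it mixes sleep with sentence length. In this display, lengthening sentences can cut reading times on unchanged words by roughly a quarter, even when the addition comes later and recall gets harder. This could mimic hasty reading or conceal slowing from fatigue. The evidence for that size is incidental, so do not subtract it as a correction. Randomize new pilot volunteers to rest or restriction, give everyone the thirteen-word sentences, and use those data for your power calculation.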